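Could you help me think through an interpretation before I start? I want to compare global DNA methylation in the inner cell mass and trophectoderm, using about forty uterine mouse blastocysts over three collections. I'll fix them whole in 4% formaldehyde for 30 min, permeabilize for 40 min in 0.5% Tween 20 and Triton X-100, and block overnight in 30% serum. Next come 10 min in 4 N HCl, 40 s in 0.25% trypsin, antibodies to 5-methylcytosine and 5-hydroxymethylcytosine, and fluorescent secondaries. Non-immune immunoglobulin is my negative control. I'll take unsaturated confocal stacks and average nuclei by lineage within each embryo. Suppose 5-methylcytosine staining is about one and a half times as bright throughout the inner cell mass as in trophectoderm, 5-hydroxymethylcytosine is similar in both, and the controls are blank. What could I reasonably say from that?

The first thing I'd weigh is whether your reagents reach both lineages equally. The inner cells lie only a few tens of micrometres from the surface. Acid crosses that distance in about a second, against your ten minutes, and is in vast excess. Antibodies need roughly minutes to tens of minutes in permeabilized tissue, against a usual incubation of an hour or more. Trypsin is the tightest step, since its free diffusion takes roughly ten seconds and fixed cells will slow it. However, poor penetration would dim the interior, as would optical losses with depth. Your interior is brighter throughout, so these effects would, if anything, make you underestimate the difference.

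The reverse possibility is that acid and trypsin overdigest the exposed trophectoderm. Those nuclei would have to lose about a third of their detectable DNA. That seems unlikely after such brief digestion of crosslinked cells, and it should lower 5-hydroxymethylcytosine as well.

Nuclear geometry also deserves a thought, because the same DNA in two-thirds of the volume gives one and a half times the mean brightness. The lineages do differ in nuclear shape, but a concentration effect would again brighten both marks. Similar 5-hydroxymethylcytosine argues against it, unless a real opposite difference happens to cancel it. Integrating intensity over whole nuclei in your existing stacks will check this.

You could reasonably say that the inner cell mass has about 1.5-fold higher 5-methylcytosine immunoreactivity than trophectoderm, most likely reflecting greater global methylation, with no detectable difference in 5-hydroxymethylcytosine. That fits the generally lower methylation of the trophoblast lineage. I would report the fold change as a staining ratio, since antibody signal need not scale linearly with methylated bases, and it does not identify which sequences differ.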